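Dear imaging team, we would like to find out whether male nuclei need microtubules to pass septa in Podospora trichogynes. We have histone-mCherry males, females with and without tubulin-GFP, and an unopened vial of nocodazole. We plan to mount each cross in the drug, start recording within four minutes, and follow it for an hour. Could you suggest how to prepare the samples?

The open choice is the strength of the treatment, which people tend to copy from a better-known system. But systems differ in how much input they need, and below that amount a responsive one can seem untouched. Neuroscientists meet this when a vector dilution that labels hippocampal neurons leaves infected cerebellar cells dark, probably because those cells need more copies to switch on.

For you, the tempting figure is yeast's 50 µM. If bundles survived it and nuclei kept crossing septa, you could dismiss a real requirement for microtubules.

In Podospora, bundles can remain at 175 µM, while about 350 µM removes nearly all of them immediately. This has no established explanation and other labs' results are mixed, so please confirm it. Dissolve your nocodazole at 10 mg/mL in DMSO, warming gently if necessary. Adding 10.5 µL per mL then gives 350 µM with about 1.1% solvent. Mount tubulin-GFP trichogynes in a roughly twofold series from 30 µM up to that dose, and pick the lowest that clears bundles in four minutes. Then film tubulin and nuclei together, alongside solvent-matched controls.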